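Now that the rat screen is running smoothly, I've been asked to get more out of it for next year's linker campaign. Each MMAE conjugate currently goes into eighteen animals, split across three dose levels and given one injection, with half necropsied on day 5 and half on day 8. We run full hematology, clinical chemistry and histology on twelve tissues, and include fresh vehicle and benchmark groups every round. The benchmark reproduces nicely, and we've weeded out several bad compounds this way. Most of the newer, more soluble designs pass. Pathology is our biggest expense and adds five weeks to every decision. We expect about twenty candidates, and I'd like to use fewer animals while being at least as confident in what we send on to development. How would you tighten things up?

I'd stage the screen and dose fewer rats repeatedly. Acute marrow toxicity from MMAE conjugates appears to track hydrophobicity, while injury from linker cleavage by neutrophil proteases seems to accumulate, so one injection may falsely clear your soluble designs.

First, check past rounds for whether histology ever changed a decision that hematology, chemistry and body weight would have made. Keep those tissues, and drop unstable candidates using rat and human plasma incubations. Add neutrophil elastase and proteinase 3 digests to flag cleavage that plasma misses.

Then give each candidate to three or four rats on days 1, 8, 15 and 22, matched for MMAE load (about 10 mg/kg at DAR 4, lower if severely depleting). Replace the two necropsies with small serial bleeds on days 5, 8, 22 and 29, before any dose due, adding sparse PK from day 1 so that low exposure can't pass for safety. Rank on late counts and day 29 marrow histology. Run five candidates per round with small shared vehicle and benchmark groups. Fix all twelve tissues, but process the rest only when needed.

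The split between acute and cumulative injury is provisional, so pilot this with a known failure and two soluble past passes, one protease-sensitive and one resistant.

Take the best four or so, with comparable efficacy, into four doses on the intended schedule, using two levels and six rats each, including recovery animals. Do full histology here, including nerve, though rats can underpredict MMAE neuropathy.

That comes to roughly 130 candidate-treated rats instead of 360. Stage one runs three weeks longer, but full pathology is confined to finalists. Raise the dose only if nearly everything still passes at day 29.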